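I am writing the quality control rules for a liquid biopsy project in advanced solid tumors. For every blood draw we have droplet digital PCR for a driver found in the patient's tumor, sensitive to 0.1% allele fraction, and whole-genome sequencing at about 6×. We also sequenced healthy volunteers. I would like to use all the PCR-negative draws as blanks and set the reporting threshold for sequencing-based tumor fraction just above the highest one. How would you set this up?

I would choose different blanks. Some driver-negative draws can contain plenty of tumor DNA, even tens of percent, because the PCR detection limit applies only to that mutation. One such draw would push your threshold above many real positives.

Build the blank set from volunteers who contributed nothing to the normal reference panel, together with patients whose low burden is supported by evidence beyond that PCR result. Run both through your final ichorCNA pipeline and take their range as your floor, favoring the patients if they read higher. This is the most important step. Even at your depth, with low-purity initialization, the program may bottom out around 5%. It may instead fall under 3% or return zero for samples containing tumor DNA. The reason for the difference is untested.

Next, rank the PCR-positive draws by allele fraction and calculate the correlation with ichorCNA in each quarter, so that high values cannot disguise poor low-end performance. Wherever the estimate stops following the allele fraction downward, report it as unquantifiable.

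Then return to the negative draws and flag those well above the floor as possible PCR misses. Compare their copy number patterns with tumor tissue, earlier and later draws, and the patient's course. Calculate exp(−300 × nanograms assayed × expected allele fraction), using roughly half the tumor fraction for a diploid heterozygous driver. This approximates the chance that no mutant molecule entered the reaction. If it is tiny, scarce input is not the explanation.

For reporting beneath the floor, add fragment sizes. In 5 Mb windows, calculate GC-corrected ratios of short (100–150 bp) to long (151–220 bp) fragments. Give a random forest their first two principal components, chromosome-arm aneuploidy summaries and normal-mixture weights for the length distribution, with PCR allele fraction as the target. Label the output as allele fraction. Finally, cross-validate by whole patient and assess the low range on its own before releasing numbers.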